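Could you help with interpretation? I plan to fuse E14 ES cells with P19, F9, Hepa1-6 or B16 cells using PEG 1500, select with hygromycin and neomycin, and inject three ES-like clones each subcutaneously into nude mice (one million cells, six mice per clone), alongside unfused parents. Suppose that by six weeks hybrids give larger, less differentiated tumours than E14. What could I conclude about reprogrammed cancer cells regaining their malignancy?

My first thought is that the hybrids differ from E14 in two ways, since they carry a cancer genome and also have roughly twice as many chromosomes. Could fusion alone produce these tumours? Tetraploidy can promote chromosome instability, but here it would have to both increase growth and block differentiation consistently across independent clones. Hybrids of ES cells with normal somatic cells generally remain pluripotent and form differentiated teratomas, and doubling the genome does not usually speed ES cell growth. The cancer partners, meanwhile, bring oncogenic lesions that reprogramming cannot erase. I think their contribution is much the likelier explanation. An E14 hybrid with a normal cell would measure any ploidy effect, but I would not expect it to reproduce the result.

I also wonder how much the ES-like appearance tells me about the starting state. P19 and F9 are embryonal carcinoma cells that already express pluripotency genes, so their hybrids could look ES-like with little resetting. The change is more informative for Hepa1-6 and B16, where silencing of lineage genes and activation of the partner's own pluripotency alleles would document reprogramming. This affects how I would describe the history of the cells, although it leaves the tumour comparison intact.

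I would conclude that the hybrids, despite looking ES-like in culture, show malignant traits in vivo that most likely come from the cancer partner. Fusion with an ES cell has therefore not durably erased those traits. Histology resembling the corresponding cancer parent would strengthen that reading. I would describe the potential as retained or re-expressed, since the experiment does not show that it was ever lost, and I would specify that the evidence concerns greater growth and impaired differentiation.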